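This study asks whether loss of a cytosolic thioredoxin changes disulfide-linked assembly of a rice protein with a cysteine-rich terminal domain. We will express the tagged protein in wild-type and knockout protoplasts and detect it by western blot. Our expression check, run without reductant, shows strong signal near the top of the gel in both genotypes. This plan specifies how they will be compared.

The conventional analysis pairs non-reduced with fully reduced lanes, but both can conceal a real difference. The first may be all oligomer, probably because a single disulfide is enough to retain a subunit, and the second is all monomer. We will therefore compare genotypes under partial reduction.

**Preparation.** We will lyse without reductant in 100 mM N-ethylmaleimide to limit disulfide formation during extraction. If this alone yields a measurable mixture of monomer and oligomer, we will compare non-reduced lanes directly.

**Dose finding.** Otherwise, each lysate will be divided among SDS buffers giving 0, 1, 4, 10 and 30% final β-mercaptoethanol. This unvalidated range extends high because ordinary reducing buffer may leave very cysteine-rich oligomers partly intact. All aliquots will have the same protein concentration and exposure time, and will be heated at 98°C for ten minutes.

**Layout.** Genotypes will be adjacent at each dose. A ladder and a reductant-free untransfected control will complete the twelve lanes, with the control shielding the 0% pair from diffusing reductant. Intermediate doses will take priority over replicates on this gel. The transfer will include the wells.

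**Outcome.** For every lane, we will calculate oligomer/(monomer + dimer + oligomer). We will select a dose at which wild type clearly shows monomer and oligomer, then hold it fixed for independent preparations.

**Checks.** Oligomer must give way to monomer as dose rises, and any genotype difference must keep its direction across informative doses. Pairs that are wholly oligomeric or wholly monomeric will be classed as uninformative. The highest dose will estimate expression only if the oligomers collapse.

**Interpretation.** We will report resistance to reductant as an indirect indicator of crosslinking, without inferring the oligomer fraction in living cells. Support for the approach is limited and rests on overexpressed protein, so our conclusion will depend on replication. Changing the construct or extraction will require new dose finding.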